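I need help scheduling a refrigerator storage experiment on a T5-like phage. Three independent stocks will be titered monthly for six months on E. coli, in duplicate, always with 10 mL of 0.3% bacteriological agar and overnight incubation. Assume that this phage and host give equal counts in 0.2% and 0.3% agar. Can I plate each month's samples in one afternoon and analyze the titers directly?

Your analysis inherits any bias from making phage spread through a gel. Stiff gels probably impede that spread, so that some particles go unscored. Agarose can halve plaque width and lower counts relative to agar, while 0.5–0.75% overlays can read severalfold low.

That loss requires an overlay firm enough to limit recovery. Yours is 0.3% ordinary agar, and softening it adds nothing, so you are already on the plateau. One afternoon a month is fine. Average each pair of plates, calculate the titer, and plot its logarithm against time, treating the three stocks as your replicates. Carry on with the overlay you have throughout.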